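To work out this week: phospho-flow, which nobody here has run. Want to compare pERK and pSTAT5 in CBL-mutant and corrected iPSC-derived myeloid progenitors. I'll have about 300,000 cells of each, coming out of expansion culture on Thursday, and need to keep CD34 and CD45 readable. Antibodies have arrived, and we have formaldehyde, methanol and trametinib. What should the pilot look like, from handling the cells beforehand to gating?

I'll pilot a GM-CSF stimulation, with about 50,000 cells per tube.

1. Before Thursday, I'll check that my CD34 and CD45 antibodies work after methanol.
2. I'll wash and rest cells cytokine-free for two hours, adding fixable viability dye near the end.
3. Each line gets unstimulated, 0.1 and 10 ng/ml GM-CSF, and high dose after trametinib (100 nM, 30 minutes). Leftovers cover fluorescence-minus-one controls.
4. I'll stimulate for 15 minutes at 37°C, add formaldehyde directly to 1.6% for ten minutes, pellet, then add ice-cold 90% methanol for 30 minutes.
5. After two washes, I'll stain for an hour and gate live, CD45-positive singlets, comparing phospho medians within matched CD34 gates.

Trametinib should flatten pERK and spare pSTAT5. I expect the clearest CBL difference at low dose.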